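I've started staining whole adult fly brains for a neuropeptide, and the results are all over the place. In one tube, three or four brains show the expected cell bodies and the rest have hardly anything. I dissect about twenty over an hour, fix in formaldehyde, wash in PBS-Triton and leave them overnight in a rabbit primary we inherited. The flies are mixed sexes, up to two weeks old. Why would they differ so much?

My best bet is the hour of dissection. If the brains wait in buffer, the early ones deteriorate and only the last few are fixed fresh. Dissect in cold saline and fix every ten minutes, giving each batch 20 minutes in fresh 4% formaldehyde at room temperature.

Next is uneven antibody access. Remove the tracheae so the brains sink, and rock them in primary for two or three days at 4°C with 0.5% Triton and 5% serum.

Peptide levels can also vary with sex, age, feeding and time of day, so use fed males aged five to seven days, dissected at the same hour.

To distinguish these, compare immediately fixed and hour-old brains from matched flies, co-stained with nc82. Patchy nc82 suggests handling or penetration. If everything stays faint, titrate the primary or replace it.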